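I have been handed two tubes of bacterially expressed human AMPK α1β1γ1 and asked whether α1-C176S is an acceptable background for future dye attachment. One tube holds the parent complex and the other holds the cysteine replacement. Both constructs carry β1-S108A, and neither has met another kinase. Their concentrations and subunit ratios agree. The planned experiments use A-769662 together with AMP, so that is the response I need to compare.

Most people would begin by assaying equal amounts side by side and putting any difference down to the substitution. Before I do that, I should ask whether the two proteins could have left the bacteria in different states.

With a normal β1 subunit, they could. The parent would autophosphorylate Ser108 on something like half its molecules, while C176S would stay unmodified despite being functional. Since that phosphate stabilises the drug pocket, I would have to dephosphorylate both or treat both with CaMKK2 before comparing them.

But both of my constructs have alanine at position 108. Neither can carry a phosphate there, so the cysteine replacement has no Ser108 phosphorylation to take away. Neither has had an upstream kinase to modify Thr172 either. The direct comparison is fair, and I need no pretreatment.

I will measure replicate initial rates with vehicle, AMP, A-769662 and the combination. I expect little from A-769662 alone in this background. If the combined responses agree within assay variation, I will accept C176S for the planned work.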